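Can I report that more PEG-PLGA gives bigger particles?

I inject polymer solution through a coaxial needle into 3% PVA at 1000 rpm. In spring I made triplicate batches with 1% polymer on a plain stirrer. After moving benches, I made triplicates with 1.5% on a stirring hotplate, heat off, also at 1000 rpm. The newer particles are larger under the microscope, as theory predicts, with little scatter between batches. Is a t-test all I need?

No test on these batches can isolate concentration, because you changed the stirrer along with it. Two models showing the same rpm can yield mean diameters roughly a third apart. More polymer does tend to enlarge particles, but your hardware could have exaggerated or reduced the difference.

Low scatter is no protection, as all batches from one machine inherit its bias. You might also reason that diameter goes roughly as 1/rpm, so one plate would have to run hundreds of rpm slow. That does not clear it. Motor behavior, magnetic coupling and plate design may all affect the agitation the liquid receives.

Here is what I would do:

1. Fix the vessel, bar and needle. A longer bar can give smaller, more uniform particles, and a wider inner needle can enlarge them slightly.
2. Make three independent 1% batches on the hotplate and measure at least 200 particles. This matters most, because it gives you a comparison on one machine. Keep this recipe as your reference and repeat it whenever hardware changes.
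3. If both stirrers will stay in use, also make the 1.5% batches on the plain one.
4. With all four combinations, fit log(mean diameter) = formulation + stirrer + interaction. Each batch counts as one replicate.
5. Confirm that the increase appears within each stirrer, and give separate estimates if its size differs.
6. Until the repeats are done, report the diameters and state that concentration and stirrer both changed.

For further tuning, stay on one unit and adjust speed and polymer concentration first. Then try several PVA levels and inspect shape, since too little can leave particles large and rough.

Please do not just subtract a third. The evidence is narrow, the cause is unconfirmed, and hotplates do not necessarily make larger particles. You need the offset at your own speed and viscosity.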